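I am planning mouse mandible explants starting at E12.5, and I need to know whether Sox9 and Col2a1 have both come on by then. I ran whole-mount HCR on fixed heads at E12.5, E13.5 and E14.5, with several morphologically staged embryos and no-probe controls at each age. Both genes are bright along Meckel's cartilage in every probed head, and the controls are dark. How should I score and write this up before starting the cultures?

Whole-mount HCR can miss faint transcripts in dense facial tissue, so its errors of sensitivity make expression seem to start late. That matters when a blank early stage is used to date a gene or place it after another. In those cases, onset should be called on fresh-frozen sections.

Your youngest heads are already bright for both genes, so your conclusion relies on no negative stage. A more sensitive preparation could not change the answer. Go ahead with the whole mounts you have.

Compare each E12.5 stack with its no-probe control at the same acquisition and display settings. Step through the optical slices to confirm that the signal follows the cartilage, and record the stage and result for each embryo. Show a projection for the anatomy and a single slice for the overlap.

Write that both transcripts are present in Meckel's cartilage by E12.5, as detected by whole-mount HCR. This leaves their exact onsets and order open, but your explants require neither. You can start the cultures as planned.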